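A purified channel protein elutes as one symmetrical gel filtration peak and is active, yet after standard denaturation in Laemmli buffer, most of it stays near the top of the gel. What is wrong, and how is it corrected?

The protein is almost certainly aggregating when you boil it. Hydrophobic transmembrane helices can stick together at 95°C even in SDS, forming material that barely enters the gel. Activity and a symmetrical peak, provided it is clear of the void volume, suggest that the preparation itself is fine.

Take a fresh aliquot, since heat aggregation is rarely reversible. Add sample buffer to give 2% SDS and 50 to 100 mM fresh DTT, leave it for 15 to 30 minutes at room temperature, spin briefly and load 1 to 2 µg for Coomassie staining. Alongside it, run aliquots treated for 10 minutes at 37, 50, 70 and 95°C, and keep the stacking gel attached. A monomer band that fades as material builds up at the top confirms the diagnosis. Even moderate heat can produce aggregates, sometimes as a sharp band only a little above the monomer, so distrust any band that grows at the expense of a lower one.

If the unheated sample also runs high, consider these causes:

- A sharp band or regular ladder suggests an SDS-resistant oligomer, which is common among channels. KcsA, for example, remains tetrameric in SDS until heated. Look for an intermediate temperature that dissociates it, or use 4% SDS with 6 to 8 M urea at no more than 37°C. If warming strengthens the band instead, it is probably an aggregate.
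- A smear may mean that detergent or lipid is competing with SDS, particularly after spin concentration. Dilute the sample or load an unconcentrated peak fraction. Avoid TCA or acetone precipitation, because membrane proteins often fail to redissolve.
- Bands that change with reducing agent point to disulfides between subunits. Reduce with 10 mM fresh DTT, then alkylate with 30 to 50 mM iodoacetamide in the dark to prevent them from reforming.

If it still stays high, check the oligomeric mass by SEC-MALS or get a rough estimate by blue native PAGE. For subunits above about 200 kDa, use a 3 to 8% Tris-acetate gel.

Once the monomer appears, it may run 10 to 30% below its calculated mass. That is common for helical membrane proteins and does not by itself indicate proteolysis.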